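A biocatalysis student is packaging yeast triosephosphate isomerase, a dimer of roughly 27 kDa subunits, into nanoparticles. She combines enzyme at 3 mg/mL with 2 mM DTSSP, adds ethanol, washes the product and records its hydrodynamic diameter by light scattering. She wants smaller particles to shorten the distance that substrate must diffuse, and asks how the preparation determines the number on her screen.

Begin with what is measured. Light scattering reports the size of whatever diffuses as one object. For compact particles of similar density, diameter scales with the cube root of the number of subunits, so joining eight equal clusters roughly doubles it.

Next consider how clusters join. Ethanol drives proteins together, and some of the resulting contacts are reversible. DTSSP links nearby amines whether they belong to one cluster or two. A link within a cluster stabilizes it, while a link between clusters makes a larger object permanent. Adding extra DTSSP to freeze growth can therefore increase diameter.

The supply of links is expressed as molar excess per subunit. Protein in mg/mL divided by subunit mass in kDa gives subunits in mM, so:

Excess = DTSSP (mM) × subunit mass (kDa) ÷ protein (mg/mL).

Her excess during assembly is 2 × 27 ÷ 3 = 18. To minimize size, she should make it zero and crosslink after removing the ethanol:

1. Feed 4 mL of absolute ethanol at 1 mL/min into 1 mL of crosslinker-free enzyme (3 mg/mL in PBS), at 600 rpm and room temperature.
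2. Sediment for 15 minutes at 15,000 × g.
3. Disperse by sonication in 1 mL of amine-free buffer.
4. Stir with 5 mM DTSSP for an hour at 4 °C.
5. Quench for 15 minutes using 30 mM Tris, pH 7.4.
6. Sediment for 30 minutes at 20,000 × g and 4 °C, then sonicate into buffer.

Bridging remains an untested model, and the size trend is known from only one protein. She should compare replicates of both routes in matching buffer, inspect them by electron microscopy, and verify activity and release of monomers on a reducing gel. If low recovery reveals that unfixed cores dissolve, the best early excess is the smallest that retains them.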